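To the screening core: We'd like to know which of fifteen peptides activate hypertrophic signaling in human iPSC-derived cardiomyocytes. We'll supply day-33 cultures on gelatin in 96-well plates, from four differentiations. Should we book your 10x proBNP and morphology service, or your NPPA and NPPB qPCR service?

The services differ in how much must follow activation before anything registers, and each added requirement is another way to lose a true positive. A DNA-unwinding enzyme, for instance, can seem blocked by an obstacle that it can pass, probably because the assay also requires loading and the obstacle hinders that.

For your peptides, imaging adds the need for visible protein buildup or remodeling, so moderate activators could be labeled inactive.

Please book qPCR. Two- to fivefold transcript rises can slip past both proBNP and morphology in these cells, and even endothelin-1 may leave their area unchanged. Check RNA yield from your wells first, then treat serum-free for 24 hours, including vehicle, endothelin-1 and 10 nM bryostatin-1. We'll measure both genes for all fifteen before calling any inactive.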